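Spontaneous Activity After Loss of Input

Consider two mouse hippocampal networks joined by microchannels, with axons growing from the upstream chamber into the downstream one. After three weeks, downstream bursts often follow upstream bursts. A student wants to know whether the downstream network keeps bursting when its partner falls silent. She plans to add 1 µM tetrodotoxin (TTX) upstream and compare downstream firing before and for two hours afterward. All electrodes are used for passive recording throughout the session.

An axon can answer an electrical pulse with a spike only while its sodium channels work. For this reason, upstream TTX is a poor choice when axons are stimulated inside microchannels. It can remove most evoked responses despite counterflow, probably by reaching the stimulated segments. Such experiments call for upstream synaptic blockade with CPP and CNQX, 50 µM each, which spares conduction.

This student, however, delivers no pulses. Nothing she measures requires the connecting axons to remain excitable, and silencing them serves her purpose. TTX is appropriate, and it also stops the intrinsic firing that receptor antagonists would leave behind. She should proceed as planned.

1. Record baseline spontaneous activity from both chambers, long enough to collect many bursts.
2. Perform a sham medium exchange and record again, so that handling effects can be recognized.
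3. Apply 1 µM TTX upstream, keeping the downstream fluid level about 2 mm higher to oppose drug entry. Pressure equals density × gravity × height difference, or about 10 Pa per millimeter. Measure the levels themselves, because equal volumes may stand at different heights.
4. Exclude the first 20 minutes after each manipulation.
5. Verify that upstream spiking has ceased, and follow downstream activity for the planned two hours.
6. Compare firing rate, burst frequency and spikes per burst with the baseline and sham periods. Treat large and small bursts separately, since pooling can conceal changes.

Downstream spontaneous firing can remain stable for about three hours under these conditions, although experience across device designs is limited. A progressive loss of spikes, particularly near the channel exits, should prompt a check of fluid levels and seals. If bursting continues while the upstream chamber is silent, she can conclude that the downstream network generates bursts without spikes arriving from its partner.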